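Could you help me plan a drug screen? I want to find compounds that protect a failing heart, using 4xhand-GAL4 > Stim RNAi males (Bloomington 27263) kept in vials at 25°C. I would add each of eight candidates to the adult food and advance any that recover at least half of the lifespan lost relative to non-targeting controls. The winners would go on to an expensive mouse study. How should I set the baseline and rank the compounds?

Fix the baseline first, because most of the gap you plan to rescue depends on the wings. Stim knockdown with 4xhand-GAL4 leaves many adults with blistered or torn wings, and carrying them causes much of the early death in males. A compound that fully protected the heart could miss your threshold, while one that helped flies cope with bad wings could pass.

1. Remove the wings from every knockdown and control male on the day of eclosion, before assigning food. Expect this to eliminate more than half of the untreated deficit and leave roughly 12 days. Plan around that smaller window, in which a half rescue is about six days.

2. Give both genotypes vehicle and each compound. Treated controls let you recognize a drug that extends life generally.

3. Start with 20–30 males per group and three independent survival curves. House up to ten per vial at 25°C, scoring deaths and transferring to fresh food every three days. Use the variation among your vehicle curves to decide whether a rescue of that size needs more flies.

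4. For each food, calculate the deficit as the clipped control median minus the clipped knockdown median. The fraction rescued is (vehicle deficit − compound deficit) / vehicle deficit. Require that knockdown flies actually live longer, since a drug that harms controls also narrows the gap.

5. Repeat the assay for leading compounds with tinC-GAL4, using its own clipped controls. The deficit left after clipping is real, but clipping does not prove it is cardiac. This second driver spares the wings and costs far less lifespan than intact 4xhand-GAL4 knockdown, despite impairing contractility more.

Rank the eight compounds by rescue in clipped flies, and send forward those that meet your threshold there and also improve survival in the tinC-GAL4 knockdown.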